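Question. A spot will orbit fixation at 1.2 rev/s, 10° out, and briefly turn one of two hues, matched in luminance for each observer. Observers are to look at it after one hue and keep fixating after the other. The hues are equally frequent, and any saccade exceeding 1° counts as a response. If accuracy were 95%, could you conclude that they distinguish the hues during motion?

Model answer. Brightness might ordinarily give the answer away, but luminance is individually matched. The design also uses a movement to report on a fast stimulus, and movements can go astray while perception copes. Saccades to revolving targets undershoot well below the tracking limit, for unknown reasons, and at this 75°/s they should average only about 6.5°.

To mislead, that shortfall must change the score. Here a 6.5° saccade and a 10° saccade both count as responses, and undershoot cannot tell anyone which hue appeared. The conclusion therefore holds. A ceiling of about 20°/s, preserving 85% of the amplitude, is for experiments that take position from landing points. This one can keep its speed and score responses as planned.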